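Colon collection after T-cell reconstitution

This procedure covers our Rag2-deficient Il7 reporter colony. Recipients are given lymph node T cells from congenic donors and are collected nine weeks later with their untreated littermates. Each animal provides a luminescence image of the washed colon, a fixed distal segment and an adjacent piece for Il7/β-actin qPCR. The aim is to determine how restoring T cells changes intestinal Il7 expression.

An image sums output over all producers, whereas normalized qPCR approximates output per producer when those cells supply much of the RNA. Recipients can therefore have dimmer colons and higher Il7/β-actin.

1. Measure crypt height and count producers first. T cells consume the IL-7 that sustains epithelial hyperplasia, and the resulting cell loss dominates imaging.
2. Predict qPCR separately. Lost epithelium takes its β-actin with it, so shrinkage largely cancels. Expect a modest rise, apparently because IL-7 receptor signaling now represses Il7 less.
3. Divide relative light by relative producer number. This estimates activity per cell and should follow the direction of qPCR.
4. Include Rag-deficient hosts lacking the IL-7 receptor to test feedback. They should lack hyperplasia, start with higher Il7 mRNA and remain unchanged after transfer.
5. Score colitis and record antibiotic use. Leukocyte RNA dilutes Il7, while antibiotics leave less hyperplasia to reverse.

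Other laboratories report mixed findings, so confirm the pattern with step 3 in each new cohort.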